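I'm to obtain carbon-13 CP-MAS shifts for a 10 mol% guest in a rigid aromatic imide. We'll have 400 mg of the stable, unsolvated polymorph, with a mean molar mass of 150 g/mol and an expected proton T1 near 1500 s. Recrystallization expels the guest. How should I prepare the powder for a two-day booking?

I need many repeats from something that resets very slowly. Whenever recovery sets the pace, most of the experiment is waiting, and signal-to-noise in a fixed time goes as 1/√T1. Two days here buys about ninety scans, so the guest will probably stay buried. Growing the crystals again with a relaxation agent would lose the very thing I'm measuring.

But paramagnetic doping needn't involve solvent. Dry milling with copper(II) chloride can take an aromatic amide's T1 from over 1000 s to about 1 s with its polymorph intact, probably because spin diffusion links interior protons to the copper. That rests on one system, so for my imide it's a possibility to test.

I'll record a powder pattern, reserve untreated material, and ball-mill 100 mg with 1.5 mg of anhydrous CuCl2, about 1.6 mol%, at 30 Hz for 30 minutes. Then I'll repeat the diffraction, looking for new phases, a halo or shifted peaks. Any of those means milling a fresh portion more gently. If the structure holds, I'll measure T1 by saturation recovery and set the recycle delay to 1.3 times that.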